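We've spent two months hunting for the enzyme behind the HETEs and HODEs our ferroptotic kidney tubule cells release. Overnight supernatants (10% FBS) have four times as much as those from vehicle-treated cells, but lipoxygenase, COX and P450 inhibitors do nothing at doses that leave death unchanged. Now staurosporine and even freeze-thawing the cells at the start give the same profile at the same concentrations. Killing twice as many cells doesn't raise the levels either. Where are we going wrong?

My best bet is that there is no enzyme to find, and your healthy cells are removing oxylipins that came with the serum. FBS contains HETEs and HODEs, and more can form by autoxidation overnight. Living cells take them up, esterify them and break them down, while dead cells leave them in the medium. That would explain why the manner of death, extra killing and inhibitors make no difference.

The alternative is that dead cells promote nonenzymatic oxidation of serum lipids, for example by releasing iron, although I'd expect that to vary with the amount of dead material.

I'd pause the inhibitor work and do the following:

1. Measure fresh complete medium and medium incubated overnight without cells, alongside vehicle, ferroptotic and freeze-thawed cultures. Use one serum lot and compare absolute concentrations. If dead cultures match the cell-free wells and healthy ones fall below them, it's clearance. Only an excess over cell-free medium indicates net production.
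2. Add a deuterated HETE, distinct from your extraction standard, and sample at 0, 1, 4 and 16 hours. Faster loss with living cells demonstrates clearance directly.
3. If dead cultures do exceed the blank, incubate freeze-thawed cells in medium with and without about 50 µM BHT and 100 µM deferoxamine. Suppression points to chemical oxidation, and using already dead cells avoids confusing it with rescue.
4. To look for real ferroptotic production, wash the cells and induce for 2 to 6 hours in serum-free medium with 0.1% fatty acid-free BSA, with and without 1 µM ferrostatin-1. Retitrate the inducer, because removing serum changes sensitivity.

Keep the pellets too, collected cold with BHT and stored at minus 80 °C. Ferroptotic oxidation occurs mainly in phospholipids, so if the supernatant shows little, measure oxidized phosphatidylethanolamines or total HETEs and HODEs after alkaline hydrolysis.

Check your old runs for a complete medium blank first, since that could give you the answer today.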